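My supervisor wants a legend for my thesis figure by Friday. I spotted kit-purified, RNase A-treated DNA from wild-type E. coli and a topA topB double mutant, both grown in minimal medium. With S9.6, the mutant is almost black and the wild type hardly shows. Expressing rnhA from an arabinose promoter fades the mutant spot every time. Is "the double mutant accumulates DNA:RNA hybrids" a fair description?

Accepted answer: You need one more blot to say that. Double-stranded RNA can produce your entire figure, including the fading with rnhA. It reacts with S9.6, it can get past RNase A, and in this kind of mutant it can be most plentiful when RNase HI isn't overproduced. Repeating the experiment would simply repeat that pattern.

Go back to each prep, wild type and rescued strain included, and pipette 300 ng into each of two tubes with RNase III buffer. Put about 2 units of RNase III in both to clear the RNA duplexes. Put RNase H in just one. Leave them three hours at 37°C, do a phenol/chloroform cleanup and ethanol precipitation, and spot half of each side by side.

Only the intensity lost between the RNase III spot and its two-enzyme neighbor counts as hybrid. That neighbor should be practically empty, so use more enzyme if it isn't.

If the mutant loses clearly more than wild type, keep your sentence. If Friday comes first, write "accumulates S9.6-reactive material."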